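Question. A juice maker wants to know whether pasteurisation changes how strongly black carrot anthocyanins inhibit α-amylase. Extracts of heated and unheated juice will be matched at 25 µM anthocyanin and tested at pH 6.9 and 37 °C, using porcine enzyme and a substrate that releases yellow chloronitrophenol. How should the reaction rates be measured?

Model answer. Heating may destroy some pigment, but matching the concentrations afterwards takes care of unequal doses.

The obvious readout, absorbance at 405 nm, would measure the product in a different mixture for each treatment. Whenever a sample changes how much signal a product gives, equal amounts look unequal. An enzyme-free blank cannot reveal this, because it holds no product.

Black carrot preparations can inflate apparent chloronitrophenol release, even after HPLC purification, possibly because accompanying compounds strengthen its absorbance. That can erase the roughly 10–25% inhibition expected at this dose. Both juices could look inactive, and pasteurisation would be declared irrelevant. Laboratories report mixed results, so these extracts need their own check.

Any optical null should therefore be tested without light before the juices are ranked. For single-injection calorimetry, equilibrate about 1 mM substrate at 37 °C, with or without 100 µM anthocyanin. Inject enzyme to about 5 nM and record power until it returns to baseline. An inhibitor lowers the initial power and prolongs the reaction, while total heat should stay near the control's. Repeat at 25 µM, and if only calorimetry detects inhibition there, use it to compare the juices.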